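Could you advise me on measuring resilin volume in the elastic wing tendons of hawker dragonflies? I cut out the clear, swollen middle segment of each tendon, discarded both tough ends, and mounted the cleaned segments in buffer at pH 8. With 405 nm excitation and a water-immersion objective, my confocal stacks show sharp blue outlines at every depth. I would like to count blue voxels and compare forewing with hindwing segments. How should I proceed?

Go ahead and count the blue voxels. That approach fails when resilin is packed against thick chitinous cuticle, as in an adult froghopper's pleural arch. Both materials then fluoresce blue at 405 nm, and the resilin has to be stained to separate them. The elastic segment of a dragonfly tendon, however, is almost pure resilin, and you removed the chitinous parts when you discarded the ends. Your signal is also clear throughout the stack, so a dye would add nothing useful.

First, measure the background in the buffer beside each segment and choose one threshold rule for all stacks. Next, segment the blue material, leaving out any dark central canal. Multiply the count by pixel width, pixel height and z-step. Your water objective matches the buffer, so the recorded spacing needs no appreciable correction.

Finally, compare forewing and hindwing volumes within each animal, treating the dragonfly as the replicate. Shift the threshold a little in each direction to see whether the conclusion holds, and check that you cut every tendon at the same landmarks.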